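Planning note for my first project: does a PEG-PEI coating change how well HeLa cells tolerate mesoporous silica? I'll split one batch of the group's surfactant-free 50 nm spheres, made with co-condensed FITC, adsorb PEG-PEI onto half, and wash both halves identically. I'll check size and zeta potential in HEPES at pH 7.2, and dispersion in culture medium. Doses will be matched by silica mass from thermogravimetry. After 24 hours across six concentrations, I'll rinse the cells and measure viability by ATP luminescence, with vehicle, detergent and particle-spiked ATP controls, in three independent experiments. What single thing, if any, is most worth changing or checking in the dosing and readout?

I need equal nominal doses to mean equal silica. If the coating is 10 to 20% of the particle mass, dosing by total weight would bias the comparison by about that much, but the thermogravimetric residue excludes both polymer and dye. Splitting one surfactant-free batch also removes template toxicity and batch variation as explanations.

Delivery to the cells could differ more. A dispersed 50 nm porous sphere settles only about a tenth of a millimetre in a day, while diffusing a millimetre or so, and a thin coating barely changes either figure. Aggregates ten times wider could settle through much of the medium, raising the delivered dose severalfold. That would matter, but aggregation on that scale will be obvious in the dispersion check I've already planned.

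Free PEI can be toxic at several micrograms per millilitre. Supposing a top dose of 100 µg/mL, an equal mass of polymer during coating and 5% liquid carryover per wash, even two washes leave only about 0.25 µg/mL, part of it PEG. Those are assumed figures, but they leave a reasonable margin. Any polymer that desorbs later in culture is part of how the coated material behaves, which is what I'm asking about.

For the readout, FITC needs excitation to fluoresce, and the luminescence measurement supplies no excitation beam. Its absorption near 495 nm also overlaps little with luciferase emission around 560 nm. Particles could scatter light or bind ATP or enzyme, especially when cationic, but rinsing removes most suspended material and the particle-spiked ATP controls test for what interference remains. Rinsing will remove detached dead cells too, which contribute little ATP anyway. Vehicle and detergent controls define the ends of the scale, and six concentrations in three independent experiments should reveal a substantial shift in tolerance.

I don't see a remaining dosing or readout risk large enough to justify a change, so I'll run it as planned.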